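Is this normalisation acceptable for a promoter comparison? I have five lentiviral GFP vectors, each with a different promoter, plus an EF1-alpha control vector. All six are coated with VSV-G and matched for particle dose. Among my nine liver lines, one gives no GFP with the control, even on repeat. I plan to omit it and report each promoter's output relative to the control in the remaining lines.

Yes, go ahead. Dropping a control-negative line and dividing by the control cause trouble when you are comparing different envelopes. In that setting, a cell can resist VSV-G while admitting another glycoprotein, so the control does not represent the test particles' route in.

Your six vectors all carry VSV-G. Any entry deficit applies equally to test and control, which is exactly why your ratio cancels it. None of the vectors offers another way into the negative line.

Use equal cell numbers and a dose at which signal rises linearly with input. Read everything at the same time, subtract each line's untransduced background from its mean fluorescence over all live cells, and divide the test value by the EF1-alpha value. Average across independent replicates and label the result as activity relative to EF1-alpha, whose own strength can vary between lines.

List the omitted line as not measurable with this control, since it has no usable denominator. Its omission says nothing about whether your five promoters could be active there.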